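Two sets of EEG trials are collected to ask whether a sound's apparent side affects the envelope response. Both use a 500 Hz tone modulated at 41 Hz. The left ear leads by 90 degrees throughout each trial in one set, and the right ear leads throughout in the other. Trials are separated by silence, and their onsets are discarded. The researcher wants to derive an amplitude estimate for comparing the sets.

Reading the modulation bin directly is customary, but it can overstate the envelope response when periodic phase switching puts a harmonic there. Adding an envelope component A to a harmonic H at relative phase φ gives

M = |A + H exp(iφ)| = sqrt(A² + H² + 2AH cos φ).

Switching experiments can shrink H by modulating near 80 Hz. Here, interaural phase stays fixed within trials, so H = 0 and M = A, apart from noise. Therefore, average complex spectra over whole modulation cycles, read the 41 Hz magnitude, and compare the sets within listeners.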